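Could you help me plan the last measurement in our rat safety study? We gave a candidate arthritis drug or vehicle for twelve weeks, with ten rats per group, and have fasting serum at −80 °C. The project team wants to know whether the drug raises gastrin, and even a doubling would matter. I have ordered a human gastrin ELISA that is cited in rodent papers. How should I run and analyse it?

The usual approach is to check the standard curve and compare groups, but a kit that responds poorly to rat gastrin could falsely clear your drug. A human ELISA published for mice can miss even established mouse hypergastrinaemia. That evidence is thin and does not cover rats, so test your kit directly.

Above all, obtain serum from about four rats with established high gastrin and four matched normal rats, fasted and handled like yours. Sustained, strong proton pump inhibition will serve if you verify acid suppression.

Run these in duplicate, keeping unthawed study aliquots back. Include spikes, and dilute high serum into the normal range to see whether twofold steps are resolved. These checks cannot stand alone, because human spikes test only the human hormone and cross-reacting material can dilute linearly.

Calculate the control fold change as exp(mean ln high − mean ln normal), with a Welch interval on the log scale. If separation is clear and roughly as expected, compare drug with vehicle likewise. Otherwise, call the run uninformative and use a radioimmunoassay validated in rats.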